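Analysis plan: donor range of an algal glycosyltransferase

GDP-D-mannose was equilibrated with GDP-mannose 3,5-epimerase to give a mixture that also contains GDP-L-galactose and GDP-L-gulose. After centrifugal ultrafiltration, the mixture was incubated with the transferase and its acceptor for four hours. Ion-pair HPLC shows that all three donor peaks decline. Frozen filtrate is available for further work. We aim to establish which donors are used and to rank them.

Only a membrane separated the epimerase from this assay. Any activity that passed it would refill the true donor from the other two, so all three peaks could fall with a strictly specific transferase. Below saturation, a non-substrate's half-life can be as short as 0.69/((kcat/Km) × [epimerase]). An illustrative 10 nM residue at 100,000 per molar per second gives about 12 minutes. Evidence for such carryover is indirect and comes from one system, so we will test our own material.

1. We will add fresh GDP-D-mannose to filtrate without transferase and monitor epimerisation for the full four hours. This is the deciding control. The addition is essential because an equilibrated mixture stays unchanged whether or not enzyme is present.

2. If activity remains, we will remove it by another route, such as chromatography, confirm that the donors survive, and retest. A parallel reaction will receive epimerase deliberately. Peaks that then fall faster are probably being consumed indirectly.

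3. We will count and identify products at 0, 2, 10, 30 and 240 minutes. One product from three declining donors will suggest interconversion, once comigration and loss of the distinguishing stereocentres are excluded. So will a product that keeps rising after its apparent donor is exhausted.

4. We will assign products using GDP-D-mannose that has never met epimerase, and the other donors after purification. If they prove too unstable, we will seek a more selective epimerase to generate a subset.

5. We will balance donor loss against glycoside formation and GDP release, correcting for breakdown in a control without transferase.

A donor will be scored as accepted only if interconversion cannot explain its conversion. Depletion with matching products will suffice if the filtrate is inactive and neither the buffer nor the transferase preparation interconverts the donors. Otherwise, we will report that at least one donor is accepted and calculate no ranking from depletion.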